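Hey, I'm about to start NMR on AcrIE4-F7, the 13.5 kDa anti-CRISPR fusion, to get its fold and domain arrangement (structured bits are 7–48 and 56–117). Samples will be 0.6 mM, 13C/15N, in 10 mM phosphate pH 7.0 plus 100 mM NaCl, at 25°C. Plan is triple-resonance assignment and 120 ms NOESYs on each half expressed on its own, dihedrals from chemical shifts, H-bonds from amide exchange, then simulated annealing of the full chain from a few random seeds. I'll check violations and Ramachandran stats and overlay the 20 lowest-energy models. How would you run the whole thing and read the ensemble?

Let's start with what an NOE reports: two protons within roughly 5 to 6 Å. If we record each half separately, we cannot get any between domains. Shift-derived dihedrals and exchange-derived hydrogen bonds don't position the domains either.

Now imagine the real fusion is tightly packed. Our annealing gives two tidy folds scattered around the 49–55 linker. If it is freely hinged, we get the same picture, with equally good violations and Ramachandran statistics. The spread reflects missing restraints, and any apparent convergence comes from the calculation.

Could splitting also change the folds? That is less likely for a fusion of two inhibitor domains, and overlaying their HSQCs on the full-length spectrum checks it.

So we use the halves for assignments and individual folds, superimposing 7–48 and 56–117 separately. For the arrangement, we need labelled full-length protein, which is comfortable at 13.5 kDa. We transfer assignments, look for shift changes away from the cut, and collect 13C- and 15N-edited NOESYs for interdomain contacts. We add 15N relaxation to test whether the domains tumble together, and RDCs if contacts are sparse. Then we anneal around 100 starts and keep 20. Without full-length data, we report two folds and an undetermined arrangement, with no claim about flexibility.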